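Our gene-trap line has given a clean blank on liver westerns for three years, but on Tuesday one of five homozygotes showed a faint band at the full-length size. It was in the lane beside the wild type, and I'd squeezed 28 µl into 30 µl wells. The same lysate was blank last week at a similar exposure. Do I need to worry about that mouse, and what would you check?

Probably not. A faint band beside the wild type, from nearly full wells and a lysate that was blank last week, is almost certainly spillover.

Rerun that lysate with an empty lane or ladder between it and the wild type. Keep the protein amount the same, ideally in 20 µl or less, load the wild type last, and take a long exposure as well as your usual one. Use a fresh aliquot if you have one, in case a tip contaminated Tuesday's tube.

If it's blank, carry on. If the band persists, make fresh lysate from that liver and regenotype the mouse. Only if fresh tissue from a confirmed homozygote shows the band would I run RT-PCR across the insertion for splicing around the trap.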